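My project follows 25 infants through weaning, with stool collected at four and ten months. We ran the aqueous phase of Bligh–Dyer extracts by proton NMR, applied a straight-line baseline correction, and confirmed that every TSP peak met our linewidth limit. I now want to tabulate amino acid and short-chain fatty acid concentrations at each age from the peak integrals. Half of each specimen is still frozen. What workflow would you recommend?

An integral counts everything beneath a peak, and in stool extracts that can include a broad hump at 1–5 ppm, probably from macromolecules. A straight line cannot follow it, and TSP linewidth does not rule it out. If weaning changes the hump, weak amino acid signals will seem to change too.

First, view both ages together at equal scale and compare the levels between peaks. Flat, matching floors need no treatment.

If the floors spread, your best option is to remeasure the frozen halves as ultrafiltered fecal water. Give 3 kDa units ten rinses to eliminate glycerol, then centrifuge at 14,000 × g for half an hour at 4 °C.

If you can filter only some, include both ages and use them to calibrate a numerical correction. Lower each point in the phased original spectra by the smallest value within ±175 Hz, then remove the residual mean of the blank first sixteenth. Repeat with several distances, and adopt for everyone whichever best reproduces the filtered baselines. Leave out the water neighborhood when integrating.

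Build the table from one preparation, and require age effects to survive nearby settings and filtration. This correction is not established for infants, so test key values by standard addition.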